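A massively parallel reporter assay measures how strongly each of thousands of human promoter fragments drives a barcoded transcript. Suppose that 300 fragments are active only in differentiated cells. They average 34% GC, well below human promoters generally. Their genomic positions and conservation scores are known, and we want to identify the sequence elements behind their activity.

Chance matches depend on composition. With independent bases, a given six-base word containing only A and T has probability (a/2)^6, where a is the AT fraction. Raising a from 0.50 to 0.66 multiplies expected matches about fivefold. Real sites thus become a small excess, easily lost when searching all motifs. A genome-wide promoter background lowers that expectation, exposing real sites and artifacts alike. It follows that you should search under both matched and genome-wide backgrounds, pool the candidates, and then test each separately for enrichment over dinucleotide-preserving shuffles, clustering near start sites, and conservation.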